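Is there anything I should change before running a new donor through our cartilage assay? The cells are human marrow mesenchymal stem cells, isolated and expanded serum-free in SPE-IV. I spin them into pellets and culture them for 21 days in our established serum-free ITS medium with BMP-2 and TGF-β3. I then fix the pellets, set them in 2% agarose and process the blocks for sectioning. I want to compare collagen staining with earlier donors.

You can keep your established medium. Survival becomes a concern when these cells are dispersed alive in agarose for serum-free induction, where they can die unless some expansion medium, typically 5% SPE-IV, is included throughout. Yours spend the entire culture as pellets and meet agarose only after fixation. Pellets do not need that supplement. Feed them on your normal schedule, fix on day 21, and stain their sections alongside sections from the earlier donors so that the comparison is fair.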